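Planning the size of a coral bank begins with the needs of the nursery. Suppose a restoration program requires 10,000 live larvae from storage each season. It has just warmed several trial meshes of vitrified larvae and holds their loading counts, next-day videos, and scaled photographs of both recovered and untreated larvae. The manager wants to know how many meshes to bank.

The mesh requirement depends on what each swimmer represents. Vitrification and warming can apparently divide larvae into smaller, normal-looking swimmers, so raw counts could leave the bank with half the intended whole-larva equivalents, or fewer. Count only well-formed, forward-swimming bodies. Calculate their volumes as (4/3)π × (length/2)² × (width/2), and compare the distribution with same-age untreated larvae. If they match, divide 10,000 by swimmers per mesh. If recovered bodies are much smaller, treat that answer as a minimum. Their ability to settle is unestablished, so test it before fixing the bank's size.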